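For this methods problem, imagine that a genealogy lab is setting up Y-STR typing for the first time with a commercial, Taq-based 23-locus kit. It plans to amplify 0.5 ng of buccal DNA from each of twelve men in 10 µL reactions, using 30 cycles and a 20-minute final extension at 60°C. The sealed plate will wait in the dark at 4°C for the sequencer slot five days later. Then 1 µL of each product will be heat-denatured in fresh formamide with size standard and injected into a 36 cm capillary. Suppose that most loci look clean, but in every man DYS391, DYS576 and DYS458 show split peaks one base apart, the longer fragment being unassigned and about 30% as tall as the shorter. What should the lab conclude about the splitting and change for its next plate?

Is this simply incomplete adenylation? That is the usual cause of peaks one base apart, but kit ladders represent the adenylated products. Incomplete addition should leave an unassigned peak one base shorter than the allele. Here the longer peak is unassigned, so, provided the shorter matches the ladder, I read it as an extra nucleotide beyond the normal product.

Could it be a variant, stutter or an instrument fault? Twelve men would hardly share extra alleles at three loci, and stutter at these loci moves in four-base steps. Poor denaturation is unlikely after heating in fresh formamide, and a capillary or general sizing fault should affect more loci. Nor is 0.5 ng an obvious overload.

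When could another base have been added? Taq survives cycling and remains with leftover nucleotides in the plate. Darkness and sealing protect the dyes and volume, but do not stop the enzyme.

Isn't 4°C too cold? The wait lasts 5 × 24 × 60 = 7,200 minutes. If I assume that addition is a hundred times slower than at 60°C, that equals 7,200/100 = 72 minutes of extension. At a thousand times slower, it equals 7,200/1,000, or about seven. These bracket the programmed 20 minutes, so storage is plausible but unproven. Untemplated addition depends on the sequence at the fragment's end, which could explain why only three loci suffer.

What should change? The lab should treat the splitting as probable extra nucleotide addition during refrigerated storage and time the next PCR for same-day injection, freezing the products promptly at −20°C if a wait is unavoidable. I would leave the final extension alone, since lengthening it could worsen the artifact. As one check, I would refrigerate a few aliquots for five days and run them beside frozen counterparts.

I expect the extra peaks to shrink or disappear in fresh and frozen products. I am quite sure this is not ordinary incomplete adenylation, and moderately sure that storage is responsible.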